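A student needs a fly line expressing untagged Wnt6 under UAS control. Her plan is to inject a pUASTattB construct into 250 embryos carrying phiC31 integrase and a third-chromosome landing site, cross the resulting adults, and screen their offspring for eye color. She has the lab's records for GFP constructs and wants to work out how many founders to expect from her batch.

A founder must hatch, mature into a fertile adult and transmit the insertion. With successive conditional probabilities h, s and t, N embryos give:

Expected founders = N × h × s × t.

GFP records may overestimate s. Without Gal4, pUASTattB carrying untagged Wnt6, Wg, Wnt2, Wnt4 or Wnt10 can push s to zero, probably through hsp70 leak. Raising N then achieves nothing, and dilution or cooling may not restore survival. Flanking gypsy insulators can, so start with a backbone containing them. Outcomes vary between labs, with Wg sometimes succeeding uninsulated, so measure s beside a harmless control.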